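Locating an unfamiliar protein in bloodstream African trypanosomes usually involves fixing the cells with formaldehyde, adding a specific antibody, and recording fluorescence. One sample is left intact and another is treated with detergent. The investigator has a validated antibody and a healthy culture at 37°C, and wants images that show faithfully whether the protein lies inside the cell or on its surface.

Start from what makes a signal: the epitope must be both present and reachable. On these cells, reaching a short surface protein means crossing a dense layer of variant surface glycoprotein (VSG).

Formaldehyde joins neighbouring proteins. If VSG is warm and mobile, it can plausibly become joined over its shorter neighbours. If it is cold, gaps may be locked in instead. Thus fixing at growth temperature can make a present protein look absent.

Detergent cannot reverse this, because removing lipid leaves protein cross-links intact. The barrier has to be prevented, and that sets the order of work:

1. Cool first, with five volumes of ice-cold PBS at pH 7.5 containing 40 mM sucrose and 10 mM glucose. Starved cells can shed VSG.
2. Centrifuge at 4°C, wash away serum, and resuspend cold.
3. Only then add one volume of chilled 6% paraformaldehyde, for 10 minutes at 0°C.

This mechanism is inferred from limited imaging. Test your own target by fixing at both temperatures, each with and without 0.1% Triton, at constant microscope settings.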